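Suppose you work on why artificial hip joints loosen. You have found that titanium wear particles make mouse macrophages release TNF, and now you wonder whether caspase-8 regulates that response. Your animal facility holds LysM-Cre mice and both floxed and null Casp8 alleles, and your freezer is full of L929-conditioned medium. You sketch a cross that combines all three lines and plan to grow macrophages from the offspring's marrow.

Ordinarily, giving Cre just one allele to cut improves a knockout. Here it may backfire, killing young progenitors that still require caspase-8 and leaving you the cells Cre missed. Give it two alleles, and the protein may disappear later, when cells can cope. So use flox/flox LysM-Cre marrow, and grow it in recombinant M-CSF at 100 ng/mL in place of L929 medium. You can get macrophages this way with necroptosis left unblocked. The timing story is unproven, and not every lab succeeds, so count your cells and demonstrate deletion by PCR and immunoblot.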